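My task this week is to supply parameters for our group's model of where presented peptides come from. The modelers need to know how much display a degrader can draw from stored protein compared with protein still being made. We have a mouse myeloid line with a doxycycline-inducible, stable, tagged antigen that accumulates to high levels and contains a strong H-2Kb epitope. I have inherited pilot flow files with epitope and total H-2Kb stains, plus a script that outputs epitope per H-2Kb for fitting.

The script treats H-2Kb as a fixed number of slots, and I cannot assume that. If peptides limit export and stability, emptying a large antigen store can add surface complexes. Dividing by the total would then shrink induction by the total's fold increase. That distortion could differ between stored and newly made antigen, biasing exactly the comparison the modelers need. I will give them the epitope and the total as separate outputs.

1. I will set up two arms. In one, I will accumulate antigen, withdraw doxycycline, confirm that the transcript has fallen, and then add degrader. In the other, I will start induction and degradation together. Each arm gets a vehicle control.
2. I will treat parental cells identically and include antigen without the degradation tag, whose level and presentation should be unaffected by degrader.
3. I will sample from 30 minutes to 24 hours, with close spacing around two hours. A late reading alone could miss the burst from the stored pool.
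4. At each time, I will measure antigen, specific complex, total H-2Kb and total H-2Db, using allotype-specific antibodies.
5. I will subtract the fluorescence of stained antigen-free cells from the epitope readings. For each arm, the degrader-dependent percentage is 100 × (1 − untreated/treated). These percentages describe separate conditions, so they need not sum to 100.
6. Before passing anything on, I will check specificity. If only H-2Kb rises, and only with degradable antigen, that supports added peptide supply. If parental cells respond, the drug has an antigen-independent effect. If both allotypes rise only in expressing cells, I need to consider further epitopes or consequences of target loss.

I have no general effect size to borrow, and peptide limitation is inferred from thin evidence. Our totals could stay flat if supply is already saturating. The model should allow H-2Kb to vary and take the size of any change from our measurements.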